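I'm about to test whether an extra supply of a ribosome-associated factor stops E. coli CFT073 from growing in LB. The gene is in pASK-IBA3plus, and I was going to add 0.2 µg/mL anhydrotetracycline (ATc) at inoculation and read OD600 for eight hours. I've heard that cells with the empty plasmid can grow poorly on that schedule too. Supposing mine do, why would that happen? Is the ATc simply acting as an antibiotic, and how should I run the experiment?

You should expect it. In LB, CFT073 carrying empty pASK-IBA3plus or pASK-IBA5plus grows more slowly when that dose is present from the outset. Cells with no plasmid are not significantly affected, so ordinary antibiotic action on the host does not account for it. It takes ATc and the vector together. How the combination slows growth remains unexplained.

You can avoid the problem without settling the mechanism. The same dose given at OD600 0.5 produces no detectable inhibition with either empty vector, while a strongly inhibitory protein still halts growth. That change of timing is the main thing your plan needs.

1. Start three independent cultures each of your construct strain, the empty pASK-IBA3plus strain and plasmid-free CFT073, all without inducer.
2. As each reaches OD600 0.5, divide it. Add ATc to 0.2 µg/mL in one portion and leave the other uninduced.
3. Keep reading OD600, and make sure the two empty-vector curves lie on top of each other.
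4. Assess your factor by comparing the induced construct with the empty vector induced at the same density.

On your original schedule, a gap between induced and uninduced construct cultures would mix the factor's effect with the vector slowdown. An early-induced empty vector would be a poor yardstick as well, because it is already struggling. It might conceal real inhibition, although such concealment is unproven.

The later start leaves few doublings, so a weak or delayed effect could slip past. Should you later need more time, first grow the empty-vector strain in your usual medium and antibiotic, with and without ATc at the proposed earlier point, and move induction there only if the curves coincide. Your present question is whether growth stops, so induce at OD600 0.5.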